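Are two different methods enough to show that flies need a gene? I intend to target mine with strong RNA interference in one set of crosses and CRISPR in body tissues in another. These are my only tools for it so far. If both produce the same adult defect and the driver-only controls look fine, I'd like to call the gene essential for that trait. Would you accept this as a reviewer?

I would ask for a germline null, a fly that inherits a disabled gene. Both of your methods leave Drosophila adults stuck in their food when aimed at pkm, yet pkm nulls don't have that problem. How common such false agreement is remains an open question, so check your own gene.

Get two independent nulls and confirm them by sequencing. If none exist, use germline CRISPR with four guides and keep frameshifting deletions. Score them alongside your crosses and driver-only controls at the same temperature.

If they share the defect, claim the requirement, preferably after rescue with the restored gene. If they look normal, say that the gene is dispensable for that trait under those conditions. Then run each reagent in null and wild-type backgrounds, counting only true nulls in the former and comparing with reagent-free siblings. Any defect that survives removal of the target is an artifact of that reagent.

Gentler knockdown is no substitute, since the KK library line against the fly gene Wall kills even at 25°C without added Dicer-2 enzyme, while Wall nulls look normal. Start the nulls now.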